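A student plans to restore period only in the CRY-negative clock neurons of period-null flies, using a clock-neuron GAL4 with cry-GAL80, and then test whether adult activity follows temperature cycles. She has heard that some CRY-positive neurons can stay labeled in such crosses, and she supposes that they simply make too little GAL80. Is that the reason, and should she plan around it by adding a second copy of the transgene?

**1. Is her explanation right?**

It may be, but nobody has established it. The transgene might also be silent in those cells or start late. The effect itself is real: in adult brains, cry-GAL80 with at least one clock driver leaves s-LNvs and DN1as labeled beside DN2s. A second copy is therefore no guaranteed fix.

**2. What should she plan around instead?**

She should assume that any cell type in the parent driver could receive period until staining excludes it. In flies with normal period, she should image roughly ten brains with GAL80 and ten without, using one bright, non-stochastic reporter and fixed settings. She then counts labeled cell bodies in each group, identified with anti-PER and anti-PDF. One dark group cannot speak for the others.

**3. When can she credit rescue to CRY-negative neurons?**

Her targets must remain labeled while the unwanted groups disappear. Even faint s-LNv labeling means that those cells could contribute to the behavior. If she finds it, she should switch to a narrower driver and check that line before running the temperature cycles.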